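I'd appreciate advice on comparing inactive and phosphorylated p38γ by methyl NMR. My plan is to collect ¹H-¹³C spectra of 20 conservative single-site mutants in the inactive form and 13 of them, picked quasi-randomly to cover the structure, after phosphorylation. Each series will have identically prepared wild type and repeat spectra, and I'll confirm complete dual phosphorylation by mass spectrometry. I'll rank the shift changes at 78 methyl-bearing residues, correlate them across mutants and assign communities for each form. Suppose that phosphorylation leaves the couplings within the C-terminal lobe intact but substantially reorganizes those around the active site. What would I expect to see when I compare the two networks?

Each mutation nudges the protein's conformational balance, and residues that sense the same change rise and fall together across the panel. Each correlation therefore rests on 20 observations in one form and 13 in the other, which raises the question of whether the smaller panel could mimic reorganization.

For unrelated residues, chance scatter in the rank correlation is roughly ±0.23 with 20 mutants and ±0.29 with 13. That will shuffle weak links and borderline residues, but correlations around 0.8 should mostly survive. Your mutants also cover the structure, so thinning the panel is unlikely to erase a strongly coupled group or selectively rearrange one region.

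You should therefore see largely the same community cores in the C-terminal lobe, with somewhat ragged edges. Around the active site, expect groups of residues to change partners, with communities splitting, merging or being redrawn. Read the comparison at that regional level, and recalculate the inactive network from the same 13 mutants for a like-for-like figure, which requires no extra spectra.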